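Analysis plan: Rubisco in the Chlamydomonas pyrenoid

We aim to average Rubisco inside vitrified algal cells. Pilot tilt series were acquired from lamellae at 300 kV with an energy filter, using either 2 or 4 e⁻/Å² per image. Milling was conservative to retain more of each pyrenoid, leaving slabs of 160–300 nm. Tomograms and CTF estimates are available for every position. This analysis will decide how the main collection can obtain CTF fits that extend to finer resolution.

The nearly twofold range in thickness matters most here. Thinner regions tend to fit further, whereas extra dose between about 1 and 9 e⁻/Å² mainly raises confidence in untilted fits.

For each image at zero tilt to the lamella, we will therefore tabulate score and fitted resolution separately, then plot resolution against local tomogram thickness. Exposures will be compared only at matched thickness. The thickness giving our required resolution will become the milling specification. Because the supporting evidence is correlational and limited to one cell type, we will verify the improvement on newly thinned algae.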